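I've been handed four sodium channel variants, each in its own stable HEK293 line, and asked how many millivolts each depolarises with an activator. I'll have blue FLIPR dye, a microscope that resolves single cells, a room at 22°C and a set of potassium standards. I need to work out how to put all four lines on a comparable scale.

Goldman-Hodgkin-Katz with borrowed permeabilities would cost me a third to a half of the response in some HEK cultures, where Nernst errs by only about 10%. That agreement could reflect potassium dominance or measurement errors that cancel.

My lines needn't all follow potassium, so I'll fit each without activator, regressing log normalised fluorescence, ln(F/F0), on ln[K⁺] above 10 mM with an intercept. I want a slope, |z|, around 0.7. At 1 or more I'm perhaps underestimating, and well below 0.6 perhaps overestimating twofold or worse. Straight fits near 0.6–0.7 get ΔV = (25.4 mV/|z|) × ln(F/F0), and I'll patch any other line.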